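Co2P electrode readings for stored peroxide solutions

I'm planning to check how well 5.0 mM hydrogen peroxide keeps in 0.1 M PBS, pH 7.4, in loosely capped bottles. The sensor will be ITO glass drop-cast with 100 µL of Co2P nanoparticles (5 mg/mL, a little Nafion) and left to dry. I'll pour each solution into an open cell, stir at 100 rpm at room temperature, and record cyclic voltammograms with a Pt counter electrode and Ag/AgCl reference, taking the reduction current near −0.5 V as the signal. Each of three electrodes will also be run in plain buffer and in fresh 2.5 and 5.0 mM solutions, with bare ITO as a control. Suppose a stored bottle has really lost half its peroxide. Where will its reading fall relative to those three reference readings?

The current near −0.5 V reports whatever the film can reduce at that potential, which includes dissolved oxygen as well as peroxide. A bottle with no peroxide left would therefore still give a cathodic current, matching plain buffer.

Air-saturated buffer holds about 0.25 mM oxygen. Even allowing four electrons per molecule and faster diffusion, this is worth roughly 0.5–0.7 mM peroxide if both are reduced efficiently. That background is also present in the blank and both standards, so it shifts all the readings together.

Only a difference in oxygen could mislead. Decomposing 2.5 mM peroxide releases 1.25 mM oxygen, which would mask much of the loss if it stayed dissolved. However, it forms gradually in a loosely capped bottle, and pouring and stirring in an open cell release more of any excess. A remaining excess of 0.1 mM would mimic only about 0.2–0.3 mM peroxide, which is small beside the 2.5 mM spacing of the references.

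The stored solution should read essentially the same as the fresh 2.5 mM standard on the same electrode. Its cathodic current will be clearly above plain buffer and below fresh 5.0 mM, about midway between them if the response is linear.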